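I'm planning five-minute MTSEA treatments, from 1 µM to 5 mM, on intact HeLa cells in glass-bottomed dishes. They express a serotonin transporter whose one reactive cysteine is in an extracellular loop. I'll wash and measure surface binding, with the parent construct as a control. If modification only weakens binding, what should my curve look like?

Best answer: Dosing whole cells makes me ask whether anything shields the target, since sheltered material goes undercounted. Coarsely ground kidney stones can culture negative, probably because microbes stay trapped in the fragments. With a cytoplasm-facing cysteine, the membrane can similarly leave transporters unmodified even in millimolar MTSEA, so partial inhibition calls for a detergent titration.

But that needs a membrane between reagent and residue, and your loop sits in the bath. Keep the cells intact and run the series as planned, normalizing to untreated dishes. Provided the reaction finishes at the upper doses, expect binding to fall and level off above zero. If the parent is unaffected, read that plateau as the binding retained by modified protein.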